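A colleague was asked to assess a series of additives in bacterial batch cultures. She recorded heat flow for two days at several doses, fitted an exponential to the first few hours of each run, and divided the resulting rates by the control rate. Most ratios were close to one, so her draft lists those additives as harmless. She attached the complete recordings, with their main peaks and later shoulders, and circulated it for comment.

The ratios show only that growth began normally. The shoulders point to later metabolism that was never scored and may respond quite differently. Moreover, a higher maximal rate can mask poorer nutrient affinity within the fitted hours. The word "harmless" should wait for a reanalysis, which needs no new cultures.

She should integrate each recording and graph heat flow P against the running total H, which removes delays and helps match phases. Each phase, excluding transitions and late tails, should then be fitted on that same axis with P = r0·H·(H0 − H)/(H0 − H + Hf). The parameters are the saturated rate r0, the heat at depletion H0 and the half-saturation constant Hf.

The revised table should give x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control for every phase. Departure of either from 0.5, beyond replicate scatter, indicates an effect.

She should also vary the fitting ranges to check stability. Phases peaking near H0/2 cannot separate r0 from Hf, and those peaking earlier should remain unfitted. An affinity shift does not establish a mechanism.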